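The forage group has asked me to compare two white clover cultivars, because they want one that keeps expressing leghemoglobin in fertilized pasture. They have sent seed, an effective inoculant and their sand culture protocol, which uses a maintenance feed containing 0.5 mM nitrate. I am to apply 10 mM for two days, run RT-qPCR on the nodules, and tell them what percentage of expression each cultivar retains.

A percentage retained needs an unrepressed starting point. The maintenance feed allows nodules to form but may already suppress leghemoglobin, so a sensitive cultivar could look tolerant simply by having less left to lose. In Lotus, brief exposure to that concentration costs about half the transcript. For clover, I will have to measure it.

I will grow both inoculated cultivars without nitrogen, then split each among 0, 0.5 and 10 mM nitrate and a KCl control for two days. Retention will be 100 times treated expression divided by that cultivar's expression at 0 mM.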